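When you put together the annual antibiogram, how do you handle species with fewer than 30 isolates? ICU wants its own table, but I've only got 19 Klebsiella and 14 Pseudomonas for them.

I'd pool two or three years of ICU data for those species and label the period clearly. CLSI M39 recommends at least 30 isolates for reporting percent susceptible, and at your rate, two years should get Klebsiella there, while Pseudomonas will probably need three. With 14 isolates, each one moves the result by seven percentage points, and 11 susceptible out of 14 reads as 79% but has a 95% confidence interval of roughly 50 to 95%.

Check first that your counts include only the first isolate of each species per patient in the analysis period, with screening specimens excluded. The threshold also applies to each drug, so watch for agents tested only on resistant isolates, which will look misleadingly poor. Before pooling, look over the years separately for an outbreak or a breakpoint change. Piperacillin-tazobactam and the aminoglycosides have both had revisions, so reinterpret older MICs against one set of breakpoints where you can.

If older data aren't usable, give ICU its table with hospital-wide figures in those two rows, marked as such, and warn that resistance is often higher in intensive care. A combined ICU Enterobacterales row is another good option, though Pseudomonas should stay separate. If they still want this year's own numbers, show counts such as 11/14, with a footnote saying, "Fewer than 30 isolates; estimates are imprecise and should not be used alone to guide empirical therapy or compare years."

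It's also worth asking what decision they want to make. If it's which empirical regimen to use for sepsis or ventilator-associated pneumonia, calculate the proportion of all ICU blood or respiratory isolates that each candidate regimen would cover, counting intrinsic resistance as not covered. That gives you a larger denominator and answers their question more directly. Add a line giving the number of patients with ESBL producers or carbapenem-resistant organisms this year, so that pooling doesn't hide something new.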